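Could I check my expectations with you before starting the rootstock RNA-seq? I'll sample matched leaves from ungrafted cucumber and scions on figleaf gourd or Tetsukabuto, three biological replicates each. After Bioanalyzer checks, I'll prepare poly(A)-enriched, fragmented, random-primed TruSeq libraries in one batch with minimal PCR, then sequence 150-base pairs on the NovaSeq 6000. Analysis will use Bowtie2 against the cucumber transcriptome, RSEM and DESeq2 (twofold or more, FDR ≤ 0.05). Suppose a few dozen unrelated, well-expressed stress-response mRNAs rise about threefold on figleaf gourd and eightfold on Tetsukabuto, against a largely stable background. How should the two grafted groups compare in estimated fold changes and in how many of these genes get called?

Tetsukabuto should give the larger estimates, around 3 in log2 units against about 1.6 for figleaf gourd, and as many or somewhat more of these genes should be called.

Could the library preparation or counting distort that? Poly(A) selection, priming and mapping do favour some transcripts, but you're comparing each cucumber transcript with itself in libraries made together, so those biases largely cancel. They would have to differ severalfold between groups to create these changes, which is implausible with one batch and minimal PCR. Unrelated genes won't be confused with one another during mapping, and the stable background gives DESeq2 a sound basis for normalisation.

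That leaves distance from your cutoff. Eightfold is two log2 units above it, so I'd expect essentially all of those genes to pass. Threefold is only about 0.6 above it, but with good counts and reasonably consistent triplicates, most should pass there too. The figleaf gourd list should be largely the Tetsukabuto list minus a few noisier genes.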